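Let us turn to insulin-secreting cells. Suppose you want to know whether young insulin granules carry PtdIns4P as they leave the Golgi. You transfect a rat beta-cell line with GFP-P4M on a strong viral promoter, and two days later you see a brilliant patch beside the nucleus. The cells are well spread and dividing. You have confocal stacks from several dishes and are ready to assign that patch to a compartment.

Before you name it, ask whether it was there before you transfected. A probe occupies the lipid that the cell's own proteins need. In Toxoplasma, plentiful P4M produces a Golgi-like spot that is really a clump of abnormally small vesicles full of dense granule cargo. Those parasites keep growing, so your dividing cells offer little comfort.

Does it happen in beta cells? The parasite cannot tell us, and you must check. Stain insulin in cells with no probe, cells with P4M and cells with the non-binding K568A mutant. Add a trans-Golgi marker. Then score granule distribution from the insulin channel alone. Why insulin? Because you can see it when the probe is absent, and so learn what the probe changed. If it bunches up more with functional P4M, your reporter is rearranging the cell.

For the map itself, begin with a weak binder such as GOLPH3, and avoid tandem domains, which should hold the lipid more tightly. Order your cells from dim to bright, and trust only the range where insulin looks as it does without a probe.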